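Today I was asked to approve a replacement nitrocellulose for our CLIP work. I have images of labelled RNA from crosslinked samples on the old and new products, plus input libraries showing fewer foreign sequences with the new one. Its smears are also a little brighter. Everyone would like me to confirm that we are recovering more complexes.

First I must put matched non-crosslinked samples beside crosslinked ones on both membranes. The extra brightness could be free RNA sticking, since a less contaminated product can retain more. For each membrane, I'll divide control signal by crosslinked signal in the cut region, background-subtracted at one unsaturated exposure. From the sparse evidence, I expect around a tenth, sometimes a fifth or higher. Such background seldom shifts eCLIP enrichment much, so before refusing the replacement I'd check whether libraries differ more between products than between replicates.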